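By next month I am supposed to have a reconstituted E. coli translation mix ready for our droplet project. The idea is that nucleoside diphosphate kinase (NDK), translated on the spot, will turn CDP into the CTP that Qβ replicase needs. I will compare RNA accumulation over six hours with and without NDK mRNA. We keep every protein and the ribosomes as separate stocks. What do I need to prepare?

Skipping our NDK stock won't guarantee dependence. My main concern is trigger factor, whose preparations can hold high NDK-like activity through stringent repurification. That finding covers one laboratory's preparation, but I'll assume ours could carry it. Peptide synthesis doesn't require the chaperone, so out it goes. If the culprit is adenylate kinase, this alone might not lower CTP formation.

Every other protein gets two successive affinity columns in stringent buffer.

For ribosomes, my base is 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. I'll dilute them 20-fold into base containing 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, pellet them (150,000 g, 2 h, 4°C), rinse, dissolve in base containing 30 mM KCl, and repeat. Three cycles of tenfold low-salt dilution and 30 kDa filter concentration follow.

Bench experience suggests I'll lose translation yield, and I should allow for residual activity. I'll book the ultracentrifuge, assemble the cleaned mix without trigger factor, and report the difference between the paired reactions.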